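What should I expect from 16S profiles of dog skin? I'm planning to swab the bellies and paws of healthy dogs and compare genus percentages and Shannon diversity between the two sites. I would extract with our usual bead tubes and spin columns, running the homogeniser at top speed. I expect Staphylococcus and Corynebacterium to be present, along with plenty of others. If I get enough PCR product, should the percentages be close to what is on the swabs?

Enough product won't tell you that. In raw cow's milk cleared of fat, casein and cow DNA, vigorous beating alone gives lower Staphylococcus and Streptococcus percentages and Shannon diversity than a protocol using enzymes, heat and shorter beating, although PowerFood amplicon yields are alike. Adding mutanolysin to beating also raises those genera's shares among human-associated bacteria. Results vary from lab to lab, and for dog swabs this is a risk to test.

I would begin by copying the entire milk procedure:

1. Collect the swab's cells in roughly 100 µL. If you remove host DNA, inactivate the DNase before continuing.
2. Add 450 µL PowerFood Solution MBL, 100 U mutanolysin and 1 µL lysozyme. The lysozyme figure, 25 µg/mL, could mean stock or final concentration, so note which you use.
3. Incubate at 37 °C and 350 rpm for 30 minutes.
4. Add 10 µL of 12.5 mg/mL proteinase K, and give it 30 minutes at 55 °C and 350 rpm.
5. Hold at 70 °C for 10 minutes.
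6. Beat in four 30-second bursts, provisionally at 6.5 m/s, and complete the column purification.

Run this on pooled swab suspension and on a whole-cell mock community of staphylococci, streptococci, Gram-negatives and Corynebacterium. Make three extracts of each with enzymes and three without, matching the incubations, heating, beating and PCR. If shares or diversity move further than the replicates vary, the enzymes matter. If the mock moves towards its known makeup, they improve accuracy.

Test your top-speed setting too. With the MagMAX Total kit, 10 seconds at 4 m/s plus proteinase K represents a milk mock better than two minutes at 6.5 m/s, but under-recovers Corynebacterium, which you care about. Prior digestion could change that order, so compare both settings on digested mock. Pick the one nearest the known composition, and include the enzymes for your dogs unless they make little difference or worsen the fit.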